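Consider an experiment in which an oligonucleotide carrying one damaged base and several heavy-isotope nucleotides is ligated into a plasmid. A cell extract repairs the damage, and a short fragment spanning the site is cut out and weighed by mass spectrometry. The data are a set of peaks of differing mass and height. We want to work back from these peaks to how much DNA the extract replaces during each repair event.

Repair exchanges heavy nucleotides for light ones. Replacing an unlabeled uracil with thymine and losing n fully ¹³C/¹⁵N-labeled purines therefore shifts the mass by about 14 − 15n Da. In negative-ion spectra, mass = charge × (m/z + 1.008), and each product's share is its height divided by the summed product heights.

Those shares depend on the starting DNA. Ligase closes circles without supercoiling them, and in Xenopus egg extract relaxed circles largely conceal patches beyond two nucleotides. With negative supercoiling, expect such patches to be the majority. It follows that topology must be varied. Treat half the preparation with gyrase and ATP for about three hours at 37°C, mock-treat the remainder, purify both, verify them on an intercalator-free gel and repair them in parallel.

Only labeled positions can register replacement, so label each flank in separate substrates and treat total label loss as a minimum length. Vary downstream GC content and extract concentration too. The topology evidence is limited and the effect appears modest in human extract, so let your own paired reactions decide.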